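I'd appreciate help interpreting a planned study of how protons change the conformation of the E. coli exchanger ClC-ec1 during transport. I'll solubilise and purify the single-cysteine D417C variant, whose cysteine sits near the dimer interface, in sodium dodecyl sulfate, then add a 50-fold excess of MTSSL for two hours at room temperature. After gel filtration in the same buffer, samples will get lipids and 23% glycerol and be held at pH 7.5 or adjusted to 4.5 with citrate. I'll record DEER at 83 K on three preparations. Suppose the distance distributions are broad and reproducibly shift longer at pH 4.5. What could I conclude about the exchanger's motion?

You could conclude essentially nothing about the exchanger's transport motion, because the protein has been solubilised, labelled and measured in sodium dodecyl sulfate. SDS is expected to disrupt the native helix packing and dimer interface of ClC-ec1, even if much of the helical structure survives. Adding lipids and glycerol while the SDS remains is very unlikely to restore it.

With one cysteine per subunit, your DEER distance runs between subunits and is meaningful only if the native dimer is intact. Separated monomers would give mostly background decay, and any pairs would probably come from loosely associated or aggregated chains, which fits broad distributions. Lowering the pH to 4.5 partly protonates acidic side chains and changes how those chains interact with the anionic detergent and each other. That could lengthen the distances in all three preparations without any connection to transport.

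You might also wonder whether a label near the interface, or the acid itself, inactivates the protein. Those are much smaller concerns. ClC-ec1 is an acid-resistance protein that is routinely assayed near pH 4.5, and each subunit has its own transport pathway, so a peripheral label is likely to be tolerated. In your protocol, the fold would already be compromised before either step.

Start again from membranes using a mild detergent such as decyl or dodecyl maltoside, and keep it through labelling and gel filtration. Confirm a single dimer peak, and reconstitute some labelled protein to check chloride flux. Then repeat DEER at both pH values, checking that the modulation depth is consistent with labelled pairs and that the shift reverses on returning to pH 7.5.

A reversible lengthening in that preparation would support a proton-dependent rearrangement that moves the two labels at position 417 apart. Tying it to transport would take a functional test, such as whether restraining that movement with a cross-link slows flux.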